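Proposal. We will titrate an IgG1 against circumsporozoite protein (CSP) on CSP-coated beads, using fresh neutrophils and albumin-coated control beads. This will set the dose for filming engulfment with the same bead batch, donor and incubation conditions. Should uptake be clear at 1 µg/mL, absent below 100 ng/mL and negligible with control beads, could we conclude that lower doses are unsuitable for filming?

Review. Nonspecific uptake is the natural concern, but the albumin beads address it.

Purified antigen does invite another doubt, since binding can weaken without its usual partners. Certain antibody fragments, for example, bind a cell's receptor only alongside a drug, possibly by contacting both. CSP beads similarly understate potency against live sporozoites, which can be engulfed at 5 ng/mL, probably helped by their dense coat.

For that error to arise, however, the later experiment must supply surroundings that the first one lacked. Yours uses identical beads under identical conditions, so the titration measures exactly the target that you will film. The conclusion would stand. Leave out any dose under 100 ng/mL, and film at 1 µg/mL as the titration indicates.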